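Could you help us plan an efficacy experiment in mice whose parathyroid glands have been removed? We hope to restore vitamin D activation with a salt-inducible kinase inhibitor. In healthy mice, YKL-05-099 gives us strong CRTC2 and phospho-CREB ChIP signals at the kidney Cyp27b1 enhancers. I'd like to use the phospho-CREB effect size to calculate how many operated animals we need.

Hold off on that calculation. Your drug can raise parathyroid hormone (PTH) in healthy mice, so much of that effect could disappear after surgery.

Evidence for the rise is mixed, so first follow PTH and its counterweight FGF23 in intact animals for 24 hours, including 30 minutes, one hour, three hours, and your harvest time. Alongside, test a structurally distinct inhibitor such as SK-124, verifying CRTC2 recruitment with unchanged PTH. Base your numbers on the response both compounds share, probably CRTC2 binding, and confirm it in a small operated pilot.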